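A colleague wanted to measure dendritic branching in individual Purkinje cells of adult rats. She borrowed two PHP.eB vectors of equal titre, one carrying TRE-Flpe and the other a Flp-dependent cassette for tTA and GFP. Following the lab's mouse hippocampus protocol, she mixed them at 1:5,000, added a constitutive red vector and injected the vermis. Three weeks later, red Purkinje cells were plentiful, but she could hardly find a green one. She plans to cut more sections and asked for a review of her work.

More sections are unlikely to help. The red cells show that delivery worked, so the probable fault is too little Flpe driver. A cell turns green only after leaky Flpe recombines the tTA amplifier and starts positive feedback, and the ease of that step varies with cell type. Mouse Purkinje cells need about 1:30, some 30–300 times more driver than CA1.

She should mix 3 µl of undiluted amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted red marker. Alongside this 1:30 mixture, she should test 1:10 and 1:100 in replicate animals, altering only the driver. Thinning the whole mixture is a poor way to adjust density, because activation drops nonlinearly with genomes per cell.

Three weeks after injecting about 250 nl, she can count green cells among red Purkinje cells and pick the ratio giving separable arbors just off the injection centre. The starting value rests on limited mouse evidence, so in rats she should widen the series across several orders of magnitude, including driver-rich mixtures.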